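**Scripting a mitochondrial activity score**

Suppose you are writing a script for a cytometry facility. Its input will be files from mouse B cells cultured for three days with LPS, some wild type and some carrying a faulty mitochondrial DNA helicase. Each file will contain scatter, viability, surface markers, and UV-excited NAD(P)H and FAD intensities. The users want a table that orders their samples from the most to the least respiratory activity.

Sorting by FAD/(NAD(P)H+FAD) can turn this table upside down. Acute inhibition raises NAD(P)H and lowers the ratio, but activated B cells with defective mitochondrial DNA replication can retain near-resting NAD(P)H and outscore controls while consuming less oxygen. Laboratories do not all find the same direction, so make the script test it.

Require resting and activated samples of each genotype, read separately with no glucose and with 10 mM glucose. Also require glucose-free readings before and after 10 µM oligomycin. Within matched marker and scatter gates, calculate live-cell medians, the baseline ratio and the change in NAD(P)H. Then apply these rules to the activated samples:

- If control NAD(P)H does not rise, tell the user to check dose, activation and viability.
- If only controls respond and mutant baseline ratios are higher, flag a suspected defect for confirmation by oxygen consumption.
- If both genotypes respond, assign no defect from ratios alone.
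- If mutant baseline ratios are not higher, do not assume a reversal.

When the required files are missing, print both channel medians and leave the ranking blank.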